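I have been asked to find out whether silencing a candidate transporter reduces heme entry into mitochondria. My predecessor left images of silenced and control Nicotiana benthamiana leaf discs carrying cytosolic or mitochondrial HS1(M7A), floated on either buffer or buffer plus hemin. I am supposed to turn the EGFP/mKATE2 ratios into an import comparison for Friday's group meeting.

First I need to see whether the cytosolic ratio fell. Without surfactant, hemin may produce no response even there, probably because little gets in, and then flat mitochondrial ratios say nothing about transport. Reports vary, so I'll check our material against fresh discs given 0.5 to 2 mM 5-aminolevulinic acid for 24 hours in darkness. That precursor should raise heme and lower ratios in cytosol, plastids and mitochondria, while blocking synthesis with 125 to 500 µM gabaculine should do the reverse. Nuclei hardly move. Import conclusions must wait until hemin shifts the cytosol relative to vehicle.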